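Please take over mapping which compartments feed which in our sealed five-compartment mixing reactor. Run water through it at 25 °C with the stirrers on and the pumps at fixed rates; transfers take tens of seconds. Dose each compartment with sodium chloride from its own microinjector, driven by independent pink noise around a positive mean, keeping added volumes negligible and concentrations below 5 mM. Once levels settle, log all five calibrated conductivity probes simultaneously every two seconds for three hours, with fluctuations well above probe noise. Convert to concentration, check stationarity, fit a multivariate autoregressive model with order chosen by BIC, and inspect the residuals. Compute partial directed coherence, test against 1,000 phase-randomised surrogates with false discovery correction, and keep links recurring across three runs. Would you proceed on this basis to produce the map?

Salt is carried between these compartments by fixed flows, so I expect a nearly linear system with constant coefficients, which suits an autoregressive model. Below 5 mM at steady temperature, conductivity is close to linear in concentration and density effects are negligible under stirring. Positive dosing would accumulate in a closed loop, but water runs through this reactor, and logging starts after levels settle. All five compartments are measured and independently dosed, leaving no obvious hidden common driver.

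The pink noise gives me pause, because the model assumes white innovations. However, each injector's memory belongs to its own compartment. Whitening that input amounts to filtering that compartment's equation, which adds lags to existing terms without introducing a compartment that was absent. BIC could choose too few lags, but the planned residual inspection should expose that.

Next I wonder whether unequal probes could make one compartment appear to lead another. They are calibrated and read simultaneously, and conductivity responds quickly compared with transfers lasting tens of seconds. Measurement noise can create indirect links by obscuring an intermediate compartment, but the fluctuations are well above it. Sampling every two seconds likewise leaves little opportunity for salt to cross two connections between readings. Unequal volumes or injector strengths could affect coherence magnitudes, but the aim is to identify connections rather than rank flow rates.

The surrogates, randomised independently by channel, preserve each spectrum while removing all coupling, so they are an imperfect match for one absent link within a connected network. That could shift borderline calls. Still, the multivariate fit conditions on the other compartments, and 5,400 time points per run with direct excitation everywhere should separate substantial transfers clearly. Recurrence across runs will remove most chance links, although it cannot remove systematic bias.

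I would go ahead as planned. I am fairly confident that this will recover the directed connections, with the remaining risk mainly confined to very weak links near the detection limit.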